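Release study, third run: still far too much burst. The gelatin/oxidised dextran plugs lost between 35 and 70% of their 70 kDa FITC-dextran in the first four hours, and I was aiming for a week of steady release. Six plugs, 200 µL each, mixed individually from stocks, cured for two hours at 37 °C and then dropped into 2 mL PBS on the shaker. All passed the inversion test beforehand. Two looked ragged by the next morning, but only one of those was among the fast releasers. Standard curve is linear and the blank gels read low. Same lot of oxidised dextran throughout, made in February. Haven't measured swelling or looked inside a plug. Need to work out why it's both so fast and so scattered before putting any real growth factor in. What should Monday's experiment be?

On Monday I'll compare individually mixed plugs with plugs from one master mix, four each, at both two-hour and overnight cures. My best bet is uneven mixing plus incomplete crosslinking, which inversion wouldn't reveal. I'll keep stocks at 37–40 °C, blend tracer into the gelatin first, and cast quickly.

I'll assay a brief rinse, sample at 1, 4 and 24 hours with gentle shaking, weigh plugs before and after, and halve a spare per group to look for voids or patchy fluorescence.

Tighter scatter with the master mix implicates mixing, while less burst after overnight curing implicates cure time. If everything swells heavily, I'll check February's dextran for aldehyde content. If sound, consistent plugs still empty quickly, the mesh is too open, so I'll need more polymer and crosslinking, or affinity binding for the growth factor.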